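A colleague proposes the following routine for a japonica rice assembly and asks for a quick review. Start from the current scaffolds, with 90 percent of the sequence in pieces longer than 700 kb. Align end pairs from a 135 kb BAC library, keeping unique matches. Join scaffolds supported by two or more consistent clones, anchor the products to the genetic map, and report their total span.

The starting scaffolds are already several times longer than the BAC inserts. Most pairs will land within one scaffold, and those that cross a break will usually connect immediate neighbors. A 135 kb clone cannot jump over a 700 kb piece.

Direct BAC linking causes trouble when those proportions are reversed. With RePS rice scaffolds of about 30 kb and inserts four to six times as long, the span can almost double, probably because skipped scaffolds form interleaved chains. Such assemblies call for intermediate links first, for instance from a close relative's draft. This one already has the continuity that step would provide, and borrowing another variety's order could hide real rearrangements.

The proposed filters are sensible. Use the pairs that fall within scaffolds to confirm the insert size, and leave conflicting joins open. In the final report, set the span, including gaps, beside an independent genome size, and confirm marker order as usual. I approve the plan, so go straight to BAC linking.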